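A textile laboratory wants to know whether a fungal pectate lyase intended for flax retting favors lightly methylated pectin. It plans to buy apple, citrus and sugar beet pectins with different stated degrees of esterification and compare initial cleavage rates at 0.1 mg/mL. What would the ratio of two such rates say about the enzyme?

Under Michaelis-Menten kinetics, products A and B at concentration S give

vA/vB = (VmaxA/VmaxB) × (KmB + S)/(KmA + S).

The last factor moves from KmB/KmA toward one as S grows. A preference due mostly to Km therefore shrinks, so one concentration cannot describe it.

Furthermore, these constants belong to whole products, which differ in size, galacturonic acid and acetylation as well as methylation. Some bacterial lyases cleave smaller pectins faster, presumably owing to their shorter chains, and this can outweigh methylation. All four properties therefore need measuring.

To learn whether the fungal enzyme behaves similarly, vary size and concentration separately. Sonicate a methylated pectin, confirm reduced size and unchanged methylation, and assay it with its parent and polygalacturonic acid at 0.1 and 2 mg/mL.

Separating four properties takes more than three products. One option is to regress rates for about fifteen pectins on the standardized properties and methylation squared. Curves on high-molecular-weight pectins near 0, 55 and 80% methylation then supply the concentration dependence.

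The laboratory should begin with the sonication comparison and claim only a preference that survives size adjustment and matches the curves.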